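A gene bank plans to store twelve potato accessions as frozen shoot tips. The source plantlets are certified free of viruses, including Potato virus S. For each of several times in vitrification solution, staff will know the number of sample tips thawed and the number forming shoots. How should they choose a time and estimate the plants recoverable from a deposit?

A stored tip is useful if it regrows and the resulting plant is healthy. Let N be the number stored, r the fraction forming organized shoots, and c the fraction of those shoots free of virus. The expected number of useful plants is N × r × c.

Shoot counts estimate only r. Choosing by them fails for potato infected with virus S, because ordinary or shortened PVS2 exposure followed by freezing leaves c at about zero. No improvement in r can rescue that product. Such stock needs ribavirin, or otherwise heat, before ordinary freezing, and virus tests to measure c. Freezing alone after 135 minutes occasionally gives a clean plant, on slim evidence, while pushing r to 0.05 or less.

These accessions start without virus, so c equals 1 at every exposure. The expression reduces to N × r, and the highest regrowth gives the most useful plants. The bank should choose the time with the best shoot recovery for each accession and multiply that fraction by the tips stored.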